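Living tissue keeps clearing and replacing things while an experiment runs, so a large early change may leave no trace at the end.

When serotonin fibres are chemically destroyed in a rat's orbitofrontal cortex, local serotonin drops steeply. About three months later it can be normal, probably because surviving cells send out new fibres. An assay after lengthy behavioural testing then suggests that the lesion never worked.

Likewise, small fibrin clots injected into the artery feeding a rat's brain lodge in its vessels, but can disappear by the following day. Nobody knows the route. Someone who waits that long finds nothing to count, although delivery succeeded.

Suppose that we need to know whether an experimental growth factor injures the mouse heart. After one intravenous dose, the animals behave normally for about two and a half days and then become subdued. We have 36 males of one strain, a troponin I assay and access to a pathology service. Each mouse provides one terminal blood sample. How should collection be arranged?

We have few chances to observe a signal that the body removes. The dose is our lesion or clot injection, and the troponin rise is our serotonin deficit or lodged clot. Waiting for illness risks a false negative: markers can be high in outwardly healthy mice and normal in sick ones, probably because release has ebbed. Unlike restored serotonin, normal troponin need not reflect any recovery in the tissue.

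The rat cases cannot supply the hours. These come from limited mouse evidence, and labs disagree over whether the rise ends after 36 hours or lasts through 48.

1. Assign six treated and six vehicle mice to each of 6–8, 24 and 48 hours, giving the last two times priority.
2. Bleed them identically, avoiding cardiac puncture, and check which pattern this protein follows.
3. Request glutaraldehyde fixation for electron microscopy, because ordinary histology cannot be trusted to catch what the blood samples miss.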